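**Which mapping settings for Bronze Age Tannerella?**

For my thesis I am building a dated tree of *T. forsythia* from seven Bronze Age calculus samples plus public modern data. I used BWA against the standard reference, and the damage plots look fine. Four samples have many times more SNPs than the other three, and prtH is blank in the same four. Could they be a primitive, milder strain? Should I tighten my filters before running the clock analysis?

**Accepted answer**

Mapping to one reference and filtering is the standard route, but it assumes the species is already known. Tighter filters would still retain a relative's reads in conserved regions. Your four may contain *Candidatus* Tannerella abscondita, a still-living sister species common in old calculus. It lacks prtH and forsylisin, so it resembles *T. forsythia* before a supposed gain of virulence.

A blank gene cannot settle this. Assemble each sample de novo, bin it, and retain genomes with completeness of at least 50% and contamination under 10%. Run dRep at 95% average nucleotide identity with genomes from the entire genus, including ancient and modern uncultured ones. Verify the groups with universal and species-derived marker trees, checking that quality does not explain them.

Then remap against all cluster representatives together, flag mixed samples, and label any that did not assemble as provisional. Compare genes and attempt dating only within a species, since between-species SNPs would distort your clock. Also drop "milder", because lacking known virulence genes does not demonstrate that.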